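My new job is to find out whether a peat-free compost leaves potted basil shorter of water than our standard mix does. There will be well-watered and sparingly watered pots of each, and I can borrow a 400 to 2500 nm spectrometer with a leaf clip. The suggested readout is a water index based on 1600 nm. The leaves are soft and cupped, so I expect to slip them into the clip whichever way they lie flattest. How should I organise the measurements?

Clipping each leaf as it fits and averaging the index would be routine, but it lets orientation pass for water status. In durum wheat flag leaves, the lower face reads wetter at this wavelength. Whether that comes from tissue structure or from where the water sits, my precaution would be the same. If one compost produces more cupped leaves, I might turn those over more often and manufacture a compost effect.

I cannot assume that basil has the same gap, or even the same direction. I will scan both faces of about 20 leaves from each of the wettest and driest treatments. For each spectrum I will calculate (NIR − R1600)/(NIR + R1600) from near-infrared and 1600 nm reflectance, and fit PROSPECT 5 for equivalent water thickness. The latter shows no detectable face effect in durum and could be my fallback for mixed scans. Any measure whose paired face gap is a meaningful fraction of its treatment gap must stay on one face.

For the compost comparison, I will scan upper faces only and log that with every reading.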